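A pellet of soil minerals comes out of density separation soaked in sodium salt. Rinse it clean, and some of its organic carbon leaves as well, probably dissolved or dispersed. Soils lose different amounts, so comparisons shift. Whenever a purifying step charges each target a different toll, what remains has the wrong proportions.

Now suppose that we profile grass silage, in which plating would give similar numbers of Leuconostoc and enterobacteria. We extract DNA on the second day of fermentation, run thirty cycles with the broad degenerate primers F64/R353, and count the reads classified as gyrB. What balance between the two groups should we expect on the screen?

Think of classification as our washing step, and ask what is in the washings. You couldn't deduce this, but in Firmicutes these primers also pick up parE, a paralogue of gyrB. For Leuconostoc from meat, it represents 60–90% of the reads. Enterobacteria yield only gyrB, so they pay no toll. If silage strains are similar, and other biases are small, expect enterobacteria to appear ahead by roughly 2.5 to 10 times. You might wrongly decide that fermentation was off to a bad start.

To settle it, look in the washings. Assign the reads against both genes and find each species' parE share. Where parE contributes, add it to gyrB, don't divide by two, and use all reads of both genes as your denominator. Then compare with qPCR on a few samples, which should agree better with the pooled figures.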